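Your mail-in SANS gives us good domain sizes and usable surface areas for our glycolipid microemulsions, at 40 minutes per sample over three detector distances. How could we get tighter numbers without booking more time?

I'd rebalance the 40 minutes towards the short detector distance. Domain size comes from a strong peak that needs few counts, while surface area depends on a weak tail and the background beneath it. Try about 5 minutes at the long distance, 10 at the middle and 25 at the short.

- If the middle setting captures the peak and its low-q side, drop the long one for most samples and save the detector move too.
- Ask for the highest q available, so the flat background is measured well. Its subtraction often limits the Porod constant more than counting does.
- Use D2O and 1 mm cells with the largest aperture they allow. For very strong scatterers, thinner cells reduce multiple scattering.
- Prepare samples by weight from common stocks, and run each series together at a controlled temperature.
- Fit with resolution smearing and one consistent treatment of background and interface roughness. Dividing the Porod constant by the invariant removes calibration error, provided you keep enough low-q coverage.

Tighter areas can still be too high, probably because sugar headgroups add high-q scattering. With the background fixed independently, check that roughness-corrected Iq⁴ has a plateau. If so, report area and roughness as apparent. If a shoulder persists, as it can with salt-free charged di-rhamnolipid, withhold both. For bicontinuous samples, suspect areas well above 14φ(1−φ)/d, with d the repeat distance and φ the oil fraction of oil plus water.

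Before the next shipment, refit an existing curve with the background shifted by its uncertainty and the window moved slightly. If the area changes by more than its fit error, prioritise q range and analysis over counts. Spend any time saved on one independently prepared duplicate, which shows your real error bar.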